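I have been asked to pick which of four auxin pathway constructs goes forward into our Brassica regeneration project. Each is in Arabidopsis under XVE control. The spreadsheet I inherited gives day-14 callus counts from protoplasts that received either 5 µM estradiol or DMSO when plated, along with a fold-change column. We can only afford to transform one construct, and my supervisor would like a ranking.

Sorting by fold change is tempting, but what is in the denominator? XVE can leak, and a little extra auxin may be enough to promote callus. Each fold change is therefore the induced effect divided by that line's leak effect. A construct that already helps in DMSO and overshoots at 5 µM would score below one. I could throw away our best candidate.

The ranking needs wild type, isolated alongside and plated at the same density. Every genotype gets an untreated well, plus vehicle, 0.1, 1 and 5 µM estradiol in 0.1% DMSO at each of two times. I'll use plating and just before first division, probably day 4. Later induction can work better, though the evidence is narrow enough that I want both.

With three isolations as blocks, I'll test calli per protoplast against wild type under each matching treatment, zero included, and adjust for multiple comparisons. Those gains will set the shortlist. Before recommending anything that wins without estradiol, I want RT-qPCR showing raised basal transcript and an independent line ruling out the insertion site.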